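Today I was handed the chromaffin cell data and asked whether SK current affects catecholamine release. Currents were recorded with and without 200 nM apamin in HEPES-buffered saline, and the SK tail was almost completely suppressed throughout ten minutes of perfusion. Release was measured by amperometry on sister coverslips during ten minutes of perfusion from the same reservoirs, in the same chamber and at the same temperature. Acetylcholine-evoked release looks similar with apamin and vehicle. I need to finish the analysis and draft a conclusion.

Before trusting a negative result with a blocker, I want to know that the channel was blocked while the response was being measured. That becomes doubtful when a dose is established in saline and then used in culture medium, where a drug can lose much of its effect quickly, even without serum. In that situation I would patch with incubated medium before interpreting anything.

Here, though, both measurements used saline from the same reservoirs, with the same chamber, temperature and exposure time. The apamin never entered medium or sat in a culture well. The existing recordings already show block under the conditions of the release assay. I can keep 200 nM and analyze the data in the ordinary way.

1. I'll put a number on the inhibition, using 100 × (1 − SK tail with apamin / SK tail without apamin), and report it next to the release data.

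2. I'll apply the same noise and baseline criteria to all amperometric traces, with treatment labels hidden.

3. I'll integrate the baseline-subtracted current over a fixed window after each stimulus. That gives charge per cell as my measure of release.

4. I'll average cells within each treatment and preparation, then compare apamin with vehicle across preparations. Cells from one isolation shouldn't count as independent biological replicates.

5. I'll report the apamin-to-vehicle ratio with its 95% confidence interval, so readers can see how large an effect remains plausible.

If the interval is narrow and includes one, I'll write that the data argue against a substantial role for SK current in release under this stimulus. If it is wide, I'll say that the estimate is imprecise and ask for more preparations. If it reveals a difference that wasn't obvious by eye, I'll report its direction and size. None of these outcomes calls for another calibration or more apamin, so I'll start on the traces.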